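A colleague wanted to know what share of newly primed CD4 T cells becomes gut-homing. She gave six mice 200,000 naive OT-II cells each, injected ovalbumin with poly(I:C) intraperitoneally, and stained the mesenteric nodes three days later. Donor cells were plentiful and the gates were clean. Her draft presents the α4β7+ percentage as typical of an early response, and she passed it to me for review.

That percentage is probably too high for a response starting from rare precursors. Competition for dendritic cells might seem likely to lower α4β7, but transferring 50,000–200,000 cells raises the day 3 fraction relative to 5,000. She should repeat the immunization with all three doses and stain nodes on days 3 and 5. For each day, she should subtract the 5,000-cell percentage from each larger dose's percentage, with confidence intervals. Expect the gap to close by day 5, so checking only then would mislead her. Her early estimate should come from the 5,000-cell group.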